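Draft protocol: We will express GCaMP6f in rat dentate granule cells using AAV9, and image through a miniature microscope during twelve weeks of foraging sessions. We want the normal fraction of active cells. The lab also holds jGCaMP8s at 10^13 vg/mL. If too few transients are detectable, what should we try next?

Comments: Every animal's signal comes from something installed in the cells under study. Such tools can change their hosts so consistently that the change looks normal. One fly driver line apparently shortens the neurons it labels, possibly through toxicity, in brain after brain.

Here, a more sensitive indicator might create some of the extra activity it reveals. In mice, strong granule-cell expression of jGCaMP8s or GCaMP6s can cause generalized seizures, typically at weeks 6–8, whereas GCaMP6f rarely does. In rats this is a suspicion, but it should outweigh sensitivity.

1. Keep GCaMP6f, improve the optics and record for longer.
2. If you must switch, pilot dilutions for twelve weeks with the implant.
3. Record 24–48 hours of video-EEG weekly, including GFP controls, and take the lowest usable dose without seizures.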